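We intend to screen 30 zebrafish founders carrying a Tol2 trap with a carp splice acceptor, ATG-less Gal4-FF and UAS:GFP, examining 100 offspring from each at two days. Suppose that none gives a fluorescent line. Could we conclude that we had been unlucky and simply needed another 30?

No. You would be counting events through a deliberately weakened reporter system, expressed at native levels and tethered to another protein. Together those handicaps probably push real events below visibility, and repeating the search repeats the handicap.

Here, Gal4-FF fusions could be present without lighting up GFP, so blaming chance could cost you a second empty round. Zero from 30 says only that the rate is likely below 3/30, or 0.1 lines per founder. It doesn't promise that more fish will help.

Gal4-FF can make a small screen of this design fail entirely, so start with Gal4-VP16, whose overexpression toxicity hasn't been evident in trap fusions. Before raising anything, inject both versions at about 25 pg with 25 pg of transposase mRNA, and image them identically at three days. Drop Gal4-FF if it is dimmer. Thirty founders from the brightest 20–30% of Gal4-VP16 embryos should give four or five lines.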